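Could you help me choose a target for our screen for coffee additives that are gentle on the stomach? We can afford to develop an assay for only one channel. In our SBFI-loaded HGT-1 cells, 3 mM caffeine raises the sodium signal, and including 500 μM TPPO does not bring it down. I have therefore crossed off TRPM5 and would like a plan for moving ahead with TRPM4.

Keep TRPM5 on your list. That TPPO dose alone raises the HGT-1 signal about as much as caffeine, so expect roughly double together, even though caffeine's response largely requires TRPM5.

Choose your target by silencing each channel separately, with qPCR verification and mock and non-targeting controls. Calculate each group's response from its fluorescence ratios as R(caffeine)/R(vehicle) − 1, then inhibition as 1 − response(knockdown)/response(control). Any channel showing reproducible inhibition remains a candidate. Nicotine and 9-phenanthrol cannot settle this, because the first lowers resting sodium and the second overlaps SBFI's spectrum.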